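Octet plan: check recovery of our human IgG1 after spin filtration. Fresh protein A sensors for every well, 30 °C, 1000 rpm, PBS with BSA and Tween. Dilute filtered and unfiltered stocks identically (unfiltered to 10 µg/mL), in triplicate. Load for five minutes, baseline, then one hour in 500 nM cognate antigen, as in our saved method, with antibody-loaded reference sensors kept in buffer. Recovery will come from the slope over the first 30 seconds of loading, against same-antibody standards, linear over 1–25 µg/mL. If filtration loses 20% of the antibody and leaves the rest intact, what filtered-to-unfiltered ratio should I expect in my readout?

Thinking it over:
If I lose 20% and dilute both stocks identically, my filtered wells will contain 8 µg/mL against 10 µg/mL. Both sit comfortably inside the linear range, so what I need to settle is whether anything makes the early slope stop tracking that difference.

Protein A has finite capacity, and five minutes of loading could bring the two samples towards similar plateaus. That would compress a comparison of final loading heights or subsequent antigen responses. But I'm reading the first 30 seconds, when binding rate follows concentration, and my standards already show that it does. The hour in antigen and the buffer references belong to a later part of each trace, so antigen saturation or antibody dissociation there cannot alter a slope already recorded.

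My BSA is a bovine plasma fraction and could carry a little IgG, which protein A might bind. Could that add enough background to pull the ratio upwards? Bovine IgG is generally a poorer ligand than human IgG1, and the same diluent goes into the standards, which remain linear down to 1 µg/mL. Converting slopes through that curve accounts for any small common offset. Fresh sensors also mean that nothing accumulates from one well to the next.

Then there is the stock itself, which may not be pure monomer. If the filter selectively removed aggregates, lost mass and lost signal might differ, because large particles diffuse and register differently. However, I'm asking about a simple loss that leaves the remainder intact, and nothing here suggests a heavily aggregated preparation. The surviving molecules have the same Fc and size as my standards, so they should give the same response per microgram.

I expect a filtered-to-unfiltered ratio of about 0.80, with the triplicates scattering by a few hundredths from pipetting and sensor variation. I'm quite sure of that forecast, and I'll run the method as written, taking recovery from the concentrations interpolated from the loading slopes.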